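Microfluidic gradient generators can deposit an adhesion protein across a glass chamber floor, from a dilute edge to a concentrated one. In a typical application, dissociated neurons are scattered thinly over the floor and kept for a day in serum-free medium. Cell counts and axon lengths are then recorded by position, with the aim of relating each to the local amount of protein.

First make the floor nonadhesive with polyethylene glycol (PEG). Otherwise, proteins apparently shed by the cells can sustain growth everywhere and obscure the gradient's effect, even within a day. Use glass prepatterned with gold nanodots, apply PEG-silane between them, and orient the protein through a membrane-proximal His tag bound to nickel-loaded linkers. Let zones of different spacing set the dose. Singly occupied hexagonal dots d nanometers apart present 1.155 × 10⁶/d² molecules/µm². Because findings vary between laboratories, measure background in a bare chamber and verify that a PEG-only chamber remains cell-free.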